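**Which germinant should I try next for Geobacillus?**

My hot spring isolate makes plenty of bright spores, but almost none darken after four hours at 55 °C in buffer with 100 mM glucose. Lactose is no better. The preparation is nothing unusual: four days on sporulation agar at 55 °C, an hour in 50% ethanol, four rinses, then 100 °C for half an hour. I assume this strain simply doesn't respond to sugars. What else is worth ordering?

Retest glucose first. Ethanol followed by that much heat can nearly eliminate sugar-triggered germination in Geobacillus, despite the rinses, although either treatment works as an activation by itself.

Divide a fresh harvest. Give one portion 50% ethanol for an hour at 25 °C and four water washes. Give another only water washes, 30 minutes at 100 °C and cooling on ice. Repeat your assay with and without glucose.

Evidence across strains is limited, so include untreated and doubly treated controls, using three independent harvests. Judge your isolate by the single treatments.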